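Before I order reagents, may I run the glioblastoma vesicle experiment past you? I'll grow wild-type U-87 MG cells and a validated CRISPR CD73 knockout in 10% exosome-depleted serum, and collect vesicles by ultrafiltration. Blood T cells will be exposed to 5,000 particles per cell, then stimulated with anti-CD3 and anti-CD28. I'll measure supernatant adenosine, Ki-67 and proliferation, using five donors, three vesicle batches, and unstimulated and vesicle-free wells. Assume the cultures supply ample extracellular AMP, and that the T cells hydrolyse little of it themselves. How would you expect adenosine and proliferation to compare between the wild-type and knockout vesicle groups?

I'd expect more adenosine and less proliferation with the wild-type vesicles. With the knockout vesicles, adenosine should be close to the vesicle-free level, and proliferation and Ki-67 should recover towards the stimulated, vesicle-free control.

CD73 sits on the outside of the vesicle membrane and converts AMP to adenosine. You have ample AMP and the T cells hydrolyse little of it, so the vesicles supply the limiting activity. The adenosine then acts mainly on A2A receptors, raising cyclic AMP and damping the response to CD3 and CD28. Fewer cells should enter the cycle, and those that do should complete fewer divisions. Knockout vesicles lack the enzyme, so that brake is largely removed.

I did wonder whether the knockout cells might release a different number of vesicles, making this a dose effect. But that would matter if you were adding equal volumes of conditioned medium, or the yield from equal numbers of producer cells. You're adding 5,000 particles per T cell in both arms, so a change in release just alters how much medium you need to collect. Particle counts are imperfect, but both preparations come from the same medium and isolation method, and a modest counting error wouldn't mimic losing the enzyme that makes the adenosine. I'm comfortable with the dosing as it stands.

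I wouldn't necessarily expect complete recovery with the knockout, since tumour vesicles can carry other suppressive molecules. The size of the effect will also vary between donors, so compare the two vesicle types within each donor, with the unstimulated wells setting the floor.

Among the stimulated wells, then, adenosine should be highest with wild-type vesicles, and proliferation should be highest without vesicles, similar or somewhat lower with knockout vesicles, and lowest with wild-type. I'd go ahead and order.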